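Knocking down Sec22b is meant to test whether dendritic cells need deliveries from the endoplasmic reticulum to present antigen. But it can also deplete endosomes carrying IRAP, an enzyme that supports presentation, possibly by misrouting it. The delivery route may then get too much credit.

In yeast, researchers strip lysines from a reporter so that chains stalled on ribosomes escape disposal and aggregate. With GFP, the stripped protein accumulates poorly, perhaps because it misfolds, and aggregation is under-reported. The errors run in opposite directions, but in both cases an intervention reaches beyond its target. Keep that in mind for this experiment.

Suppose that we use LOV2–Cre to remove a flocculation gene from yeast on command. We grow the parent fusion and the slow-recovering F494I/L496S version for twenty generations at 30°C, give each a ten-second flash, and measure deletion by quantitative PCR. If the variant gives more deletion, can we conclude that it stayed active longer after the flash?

We would be explaining the whole difference by the one property we meant to alter. Yet properties that rest on shared parts tend to move together. Our substitutions correspond to the knockdown or the lysine removal, and the bystander is the cage that restrains Cre in darkness. Possibly the same residues govern both recovery and caging. Any deletions made during those twenty generations are permanent, so we would overstate what the flash achieved.

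So we can't conclude it yet. Recovery mutations can make a LOV2 fusion leaky, and this pair does so in yeast LOV2–Cre. You couldn't deduce that from the other cases, and laboratories report mixed results, so test your own strains. Split each culture into flashed and unflashed halves, harvest them together, and report dark deletion separately. Reject a leaky variant. For any that still switches, vary the gaps between pulses to estimate deactivation relative to the parent, expecting that the change may be much smaller than in isolated LOV2.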